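Dear student,

In one zebrafish double mutant, a green pacemaker reporter spreads across an atrium that has lost its pacemaker. Much of the glow comes from cells of the heart's outer covering, which also express it. Measuring the green area suggests expansion of a tissue that is missing.

Worm researchers face something similar. The rab-3 promoter, meant to restrict gene silencing to neurons, can switch on in the aging gut, so a lifespan effect attributed to neurons might be intestinal. Each label reaches further than its name implies. Now to your plan.

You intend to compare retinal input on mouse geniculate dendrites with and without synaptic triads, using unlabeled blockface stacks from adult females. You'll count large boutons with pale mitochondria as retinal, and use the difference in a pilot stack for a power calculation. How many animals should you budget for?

Your calculation also rests on one identifying rule, and whatever else satisfies it will be folded into the effect size. Your equivalent of the heart's covering or the worm's gut is the F2 bouton, an interneuron's dendritic terminal. Triads contain these, so they could exaggerate your difference and lead you to order too few mice.

F2 boutons can be as large and pale as retinal ones, so those traits don't establish origin. Other labs' findings are mixed, so check the pilot first. Examine every pale or ambiguous bouton, whatever its size, and reclassify any that both receives and makes synapses. Follow the others back, removing from the retinal count those that arise from dendrites with presynaptic sites. Calculate each group's fraction with and without unresolved candidates, and choose your animal numbers from the smallest difference those ranges allow.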